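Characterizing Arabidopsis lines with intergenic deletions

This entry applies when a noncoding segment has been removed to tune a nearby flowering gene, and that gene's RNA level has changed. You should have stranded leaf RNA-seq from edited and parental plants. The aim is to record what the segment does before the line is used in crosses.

Comparing gene totals is customary, but it confuses altered regulation with transcription arriving from elsewhere.

1. Display each strand's unique coverage through both flanking genes in both lines. Zoom in, because extensions can be faint.
2. Flag parental transcripts that start outside the segment and stop inside, including unannotated ones, because they lose only their endings.
3. Trace them in edited plants, since they can now enter even a divergent gene.
4. If one does, record an allele effect with native function undetermined, because the edit created that RNA.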